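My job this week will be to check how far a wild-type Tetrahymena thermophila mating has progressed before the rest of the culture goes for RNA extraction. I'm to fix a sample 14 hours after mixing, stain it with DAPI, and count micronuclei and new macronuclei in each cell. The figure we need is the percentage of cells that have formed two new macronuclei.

The time point gives me a moment's pause, because at 14–16 hours the Pdd1p bodies inside new macronuclei look dim with DAPI although they contain DNA. If I were judging the contents of those bodies, I would need an anti-DNA antibody. But I am counting whole nuclei, and those stay plainly visible whatever the bodies contain.

I'll mix the culture gently before sampling, fix an aliquot, stain it and mount it without crushing the cells. Then I'll move through nonoverlapping fields, focusing through each cell so that I don't miss a micronucleus behind a larger nucleus. I'll distinguish the small micronuclei from the larger new macronuclei and record any condensed old macronucleus separately. Each partner in a remaining pair will count as one cell, and unmated cells will stay in the total.

After scoring about 200 cells, I'll divide the number with two new macronuclei by the total and multiply by 100. DAPI alone will do this job, so I'll use the standard protocol.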